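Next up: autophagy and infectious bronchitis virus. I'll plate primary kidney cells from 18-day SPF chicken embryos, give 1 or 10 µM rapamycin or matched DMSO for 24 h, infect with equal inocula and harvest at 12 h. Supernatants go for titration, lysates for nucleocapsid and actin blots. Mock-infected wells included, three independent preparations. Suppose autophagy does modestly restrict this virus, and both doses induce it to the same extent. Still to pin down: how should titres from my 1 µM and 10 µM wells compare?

Let's draw the chain from rapamycin to mTORC1 inhibition, then to autophagy, then to virus yield. Rapamycin bound to FKBP12 acts at nanomolar concentrations, so both doses are far above saturation for that target. We have also assumed equal autophagy. Any gap between the doses therefore needs a second effect that appears between 1 and 10 µM.

The obvious candidate is damage to the primary cells, since fewer healthy cells make less virus. How much would we need? Titration usually struggles to resolve less than roughly two- to threefold, so 10 µM would have to remove about half the productive capacity relative to 1 µM. Rapamycin is mainly cytostatic, and outright killing generally takes tens of micromolar. A day at 10 µM is unlikely to cost an established kidney monolayer that much. Slower growth could leave fewer cells than in the DMSO wells, but both doses should share that effect, and the solvent is matched.

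We should also consider translation, because micromolar rapamycin can begin to inhibit mTOR independently of FKBP12, and coronavirus messages are capped. At 10 µM we are entering that range, so a small additional reduction is possible. However, it would again have to roughly halve virus output to show clearly, and partial additional mTOR inhibition is unlikely to do that. A cell count in the mock wells would be a useful check on the monolayers, since equally loaded actin lanes can hide cell loss.

We should therefore expect about the same titres at 1 and 10 µM, both modestly below DMSO, with nucleocapsid relative to actin following the same pattern. Any difference between the doses will probably fall within titration scatter, roughly 0.3 log. The tenfold increase in drug should give us a plateau, which is what equal autophagy induction predicts.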